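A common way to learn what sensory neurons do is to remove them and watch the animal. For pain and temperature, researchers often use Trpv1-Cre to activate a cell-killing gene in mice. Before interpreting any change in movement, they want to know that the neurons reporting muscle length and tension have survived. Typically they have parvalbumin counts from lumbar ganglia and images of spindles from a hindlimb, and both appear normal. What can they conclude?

They can conclude that the sampled limb pathway looks intact. Proprioceptors for the back, abdomen and limbs already express different genes before birth, so one group can be hit while the others escape. Trpv1 is such a gene. Its embryonic expression causes lasting recombination in proprioceptors that innervate back muscles and contact the median motor column, a history that adult TRPV1 staining will not show.

Write this down: fractional loss in a ganglion equals subtype share times fraction killed. Suppose half the back type dies. At L3-L4, that is about 0.1 times 0.5, or 5%, which disappears into counting noise. In the mid-thorax, it is about 0.6 times 0.5, or 30%. Where you sample largely decides what you find.

So follow the circuit, always against littermates. Begin with the ganglia, counting T6-T9 and L3-L4 separately. Use Runx3 with parvalbumin, because some touch neurons also contain parvalbumin.

Move outward to muscle. Stain erector spinae and a hindlimb muscle for VGLUT1 and neurofilament, and count innervated spindles and tendon organs in matching regions. Use absolute numbers, since a spindle that never formed cannot enter a denominator.

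Now move inward to thoracic and lumbar cord. With VGLUT1 and ChAT, count boutons on motor neuron bodies and proximal dendrites, distinguishing the median column for the back from the lateral column for the limbs. Selective loss depletes back endings and median boutons together.

If doubt remains, combine parvalbumin with probes for Tox, C1ql2, or Gabrg1 plus Efna5, which identify back, abdominal and limb types respectively. Check first that these early-life markers work in adults.

Our knowledge here comes from young mice and does not tell us how many cells an ablation kills or whether posture suffers. Estimate the expected loss from reporter labeling of proprioceptors at each level, and map any other driver afresh.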